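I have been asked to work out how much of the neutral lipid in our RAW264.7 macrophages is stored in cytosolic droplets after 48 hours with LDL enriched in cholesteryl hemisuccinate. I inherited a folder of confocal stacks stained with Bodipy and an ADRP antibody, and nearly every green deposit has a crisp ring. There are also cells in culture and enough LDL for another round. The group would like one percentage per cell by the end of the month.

Counting the ringed deposits would be quick, but after this treatment ADRP (PLIN2) can encircle lipid that other evidence places in endolysosomes. I could misassign most of the storage. The old stacks support only "ADRP-decorated neutral lipid structures", with endolysosomes likely but the compartment unassigned. I need to test the ringed structures themselves for a lysosomal membrane.

1. I will load fresh cells for 48 hours, adding acetylated LDL as a true droplet control and native LDL as a baseline. Serum stays in, or native LDL will load them heavily too. The hemiester is toxic, so I will monitor viability.
2. I will stain for LAMP-2, Bodipy and ADRP together.
3. I will draw intensity profiles across deposits in single confocal slices, choosing a ring threshold that leaves the acetylated LDL droplets negative. LAMP-2 peaks flanking a Bodipy core mean an endolysosome, however good the ADRP looks. This decision matters most.
4. I will count as droplets only structures with ADRP and no LAMP-2 ring. For each cell, I will divide each class's summed volume by total Bodipy volume, listing double-positive and unresolved structures separately.

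Then I want independent support. Electron microscopy should show a bilayer around dense contents in endolysosomes and only a monolayer around droplets. By mass spectrometry, the cholesteryl ester linoleate-to-oleate ratio should stay nearer my input LDL if lipid is trapped, and fall well below it after hydrolysis and re-esterification. A 96-hour chase without particles should substantially deplete droplets while trapped lipid persists. Trapped deposits tend to be larger, but that is only a clue.

The evidence rests on one cell line, one hemiester at high doses and separate stains, and other labs' results are mixed. Nobody knows whether the ADRP sits on endolysosomes or on unresolved neighbors. My triple stain will have to show how often both markers occur together in our cells.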